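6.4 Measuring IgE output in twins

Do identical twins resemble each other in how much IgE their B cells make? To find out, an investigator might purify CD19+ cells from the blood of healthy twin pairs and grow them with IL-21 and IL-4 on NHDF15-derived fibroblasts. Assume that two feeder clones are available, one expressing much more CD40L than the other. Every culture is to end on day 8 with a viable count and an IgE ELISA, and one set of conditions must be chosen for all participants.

The usual approach is to take the feeder with the most CD40L and supply plenty of IL-4 throughout, expecting the first to drive division and the second to support both survival and switching. Its flaw is that IL-4 lowers the viability and yield of human blood B cells in this system. Viability falls at just 1 ng/mL, and first-week survival and expansion are worse on a high-CD40L clone than on a low one. Without IL-4, viability is similar on both.

A culture grown only for cell numbers should therefore receive no IL-4. The twin comparison needs it to obtain IgE, so the aim is to limit its cost.

1. Select the low-CD40L clone. This is the central choice, because it reduces the losses while giving IgE by day 8.
2. Make up RPMI-1640 containing glutamine, 10% FBS, 55 μM 2-mercaptoethanol, 10 mM HEPES, 1 mM sodium pyruvate and 1% penicillin/streptomycin.
3. On day −1, dispense about 4,000 feeders into each well of a 96-well plate. Compared with 1,000, this density roughly doubles yield in the absence of IL-4. In its presence the gain is smaller and comes at some cost in viability.
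4. On day 0, introduce 1,000 B cells per well, together with 10 ng/mL IL-21 and a starting IL-4 dose of 0.1–1 ng/mL.
5. On days 3 and 5, renew half the medium. Replenish IL-21, but give no further IL-4.
6. On day 8, collect supernatant for the ELISA and count live and dead cells.

The cause of the losses is unsettled. DNA breaks made during class switching may arrest or kill cells that strong CD40L signalling is pushing to divide, or IL-4 may alter IL-21 and CD40 signalling independently of switching. The procedure is the same in either case. For the twins, use low-CD40L feeders throughout and give every culture the same single dose of IL-4 at plating, such as 0.5 ng/mL.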